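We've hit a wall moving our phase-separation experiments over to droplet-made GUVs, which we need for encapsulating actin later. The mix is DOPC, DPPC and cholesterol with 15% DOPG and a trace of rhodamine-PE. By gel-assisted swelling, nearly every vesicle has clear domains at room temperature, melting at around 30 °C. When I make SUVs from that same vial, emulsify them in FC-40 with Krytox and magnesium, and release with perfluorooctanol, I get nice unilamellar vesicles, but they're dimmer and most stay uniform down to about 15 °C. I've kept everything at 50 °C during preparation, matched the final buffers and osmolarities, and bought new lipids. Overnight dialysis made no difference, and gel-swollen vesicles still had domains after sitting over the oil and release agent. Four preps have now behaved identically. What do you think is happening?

My best bet is that your GUVs are richer in DOPG than your starting mix. Droplet fusion and release can lose DOPC and rhodamine-PE preferentially, probably to the oil, so the DOPG fraction can double. Dye loss would explain the dimness, and extra charged, unsaturated lipid lowers the mixing temperature. How DPPC and cholesterol fare is uncertain, as is the size of the shift in GUVs. Losing DPPC would also fit, whereas substantial cholesterol loss should give solid domains.

Next is Krytox staying in the bilayer. It would barely dialyse out, and sitting vesicles over oil doesn't reproduce assembly against a magnesium-bridged surfactant layer. DPPC could also be lost during SUV preparation, particularly if the extruder is cooler than its heating block.

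First, compare lipid ratios in the starting mix, SUVs and washed GUVs by LC-MS with internal standards. A more negative zeta potential than the SUVs in the same buffer is a quick hint, though Krytox and magnesium also shift it. If the ratios have changed, divide each target fraction by that lipid's retention relative to DOPG and rescale to 100%. Bracket that feed, for example with 4, 6 and 9% DOPG, then remeasure composition and transition. Yield may fall with less DOPG.

Meanwhile, dry some SUVs that never touched oil and gel-swell them, desalting beforehand if needed. A low transition implicates SUV preparation, so hydrate and extrude at 60 °C. Alongside, run droplets with your usual, half and quarter Krytox concentrations, using about 1.4 wt% PEG-based fluorosurfactant for stability. A transition that rises as Krytox falls, at unchanged lipid ratios, points to the surfactant. Use the lowest level that gives vesicles, and move them off the oil promptly.

Save the spent oil and check its fluorescence against a lipid-free blank. Look for Krytox by fluorine NMR on pooled GUVs, remembering that stray oil droplets also contribute. Keep illumination low when measuring transitions, since photo-oxidation shifts them.

If that fails, try encapsulating G-actin by gel-assisted swelling, though the warmth DPPC needs can damage it. cDICE or emulsion transfer loads actin better, but incorporates cholesterol poorly, so expect to top it up with cholesterol-loaded methyl-β-cyclodextrin.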